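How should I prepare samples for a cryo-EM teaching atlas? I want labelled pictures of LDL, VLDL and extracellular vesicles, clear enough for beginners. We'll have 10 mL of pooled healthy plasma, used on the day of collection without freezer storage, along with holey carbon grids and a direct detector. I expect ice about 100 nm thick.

**Best answer:** Freeze-thaw damage is the usual fear, but your plasma will be fresh.

Think instead about photographing a small object inside a crowded layer. A transmission image adds together everything along the beam, so countless lesser molecules become a grain in which small targets vanish, however common they are. In undiluted plasma at your ice thickness, about fourteen albumins overlap each LDL. Your atlas would make the plentiful class look rare, and might label specks of protein as LDL.

Washing on a 100 kDa filter won't rescue it, because immunoglobulins, fibrinogen and some albumin stay behind. Even good grids then show discernible VLDL, occasional small vesicles and only putative LDL. A 35 nm size exclusion column clears the grain but depletes LDL too.

So split the plasma. Use the column for your VLDL and vesicle pictures, telling the two apart by the vesicle's bilayer. For the LDL page, pilot a separate isolation by density ultracentrifugation, and exchange the product into buffer before making grids.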